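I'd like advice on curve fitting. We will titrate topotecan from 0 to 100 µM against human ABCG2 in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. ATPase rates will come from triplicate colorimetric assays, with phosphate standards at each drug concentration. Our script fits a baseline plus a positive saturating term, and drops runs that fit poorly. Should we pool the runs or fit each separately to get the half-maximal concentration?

Topotecan's colour might look like a hazard, but your drug-matched standards account for it. Before pooling comes up, notice that your model fixes the direction of a response whose baseline depends on the preparation. A titration carries an enzyme from its ligand-free speed towards its ligand-bound speed. When the starting speed is high, the journey can be downhill.

ABCG2 starts high in your discs, and your script can only climb. It will return a flat line or reject sound runs, leaving you to conclude that topotecan does nothing.

Although topotecan stimulates ABCG2 in liposomes, it slows it in these nanodiscs, probably by making closure harder. That is a reversal in the effect of a transported substrate, and there is still room above the baseline, as the smaller estrone-3-sulfate shows by stimulating.

Let the amplitude take either sign, and remove the automatic rejection. Include 50 µM estrone-3-sulfate and a known inhibitor in each run, and judge run quality by those. Then combine technical replicates within a preparation, but fit at least two independent reconstitutions separately to confirm the direction. Report absolute rates, and describe the midpoint as the concentration giving half the maximal decrease in hydrolysis.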